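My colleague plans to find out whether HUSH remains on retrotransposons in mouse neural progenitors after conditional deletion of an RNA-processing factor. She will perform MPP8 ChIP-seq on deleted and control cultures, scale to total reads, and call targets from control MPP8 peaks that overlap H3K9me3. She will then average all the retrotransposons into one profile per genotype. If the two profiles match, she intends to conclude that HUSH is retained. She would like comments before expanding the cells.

The only HUSH subunit in this plan is MPP8, which also binds chromatin at sites with little or no TASOR, the subunit that defines the complex. That can reverse a conclusion. In mouse embryonic stem cells, removing WDR82 increases MPP8 signal, scaled to total reads, at HUSH-bound IAPEz elements while TASOR binding there decreases. MPP8 then points to a gain of HUSH at elements that are losing it. The mismatch is known for that perturbation in one stem cell line and may or may not apply to her progenitors, so I recommend these changes.

1. Profile TASOR alongside MPP8 in both control and deleted cultures. This matters more than anything else below. Tagging endogenous TASOR avoids its problematic antibodies.

2. Define targets as sites bound by both subunits in controls, and drop the H3K9me3 filter. In the stem cells, most TASOR peaks lack that mark and many MPP8-only sites have it. A better list does not replace the first step, because the misleading IAPEz elements are real targets.

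3. Draw separate profiles for LINE-1 and LTR elements. After WDR82 loss, MPP8 falls along with TASOR at HUSH-bound LINE-1 elements, so pooling them with rising LTRs can cancel opposing changes and imitate retention.

4. Check the progenitors directly by running TASOR and MPP8 ChIP-qPCR on the same chromatin at a few HUSH-bound LTRs. Use locus-specific primers and compare genotypes as percent input. Falling TASOR with steady or rising MPP8 shows that MPP8 misreports HUSH at that locus.

5. Compare MPP8 changes with existing TRIM28 profiles to flag suspect sites. The overlap cannot recover HUSH occupancy at them.

6. Describe any MPP8 rise as relative unless she includes a calibration such as a spike-in.

If she can collect only MPP8, she should report that signal and leave HUSH unresolved at LTRs and TRIM28-bound sites. Since retention is her question, she should expand enough cells for the TASOR ChIPs now.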